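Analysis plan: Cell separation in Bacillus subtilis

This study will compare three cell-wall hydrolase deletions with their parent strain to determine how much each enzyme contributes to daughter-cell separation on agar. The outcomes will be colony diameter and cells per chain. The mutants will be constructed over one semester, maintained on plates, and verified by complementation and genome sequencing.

Primary analysis. Each deletion's effect will be estimated from its least-passaged isolates, measured as they become available against the parent on plates of equal age. Every observation will carry an isolate identifier and a passage number. Clumps will be imaged, and the longest chains will be reported along with the median.

Rationale. A single comparison at semester's end would confound genotype with time in culture. In Campylobacter jejuni, the growth and chaining defects of an amidase deletion ease with plate passage despite an apparently suppressor-free genome. The evidence is qualitative and confined to one strain, and we presume neither the same behavior nor stability in B. subtilis. Our verification steps link a defect to a gene but do not establish its initial size.

Secondary analysis. Each isolate will be remeasured after five further passages under identical conditions. For each outcome, change will be calculated as the late mutant-to-parent ratio minus the early ratio.

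Reporting. The three enzymes' contributions will be judged from the early ratios, with the late ratios and passage numbers in adjacent columns of the same table.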